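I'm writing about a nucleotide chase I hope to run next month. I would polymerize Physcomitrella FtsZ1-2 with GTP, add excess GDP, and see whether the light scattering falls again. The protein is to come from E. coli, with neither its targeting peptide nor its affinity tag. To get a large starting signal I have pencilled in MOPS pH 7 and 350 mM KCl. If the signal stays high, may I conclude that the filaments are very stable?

No, because bacterially produced Physcomitrella FtsZ1-2 precipitates at neutral or acidic pH and in higher salt. Precipitate would keep your signal high.

Prepare the protein in 25 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol. Assemble 7.5 µM at 25 °C with 2 mM GTP in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Use KOH for titration, as sodium is inhibitory, and match the GDP solution to this buffer. Before chasing, verify GTP-dependent filaments by negative-stain electron microscopy.

*"How much can I count on that, and what if mine still turns cloudy?"*

It does yield FtsZ1-2 filaments, but it isn't a proven optimum. If yours clouds without GTP, check the final pH and salt carryover. Then compare stocks kept at pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl. Spin both and proceed with the more soluble. If neither works, screen solubility across pH 7–10, and redesign the construct if nothing passes.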